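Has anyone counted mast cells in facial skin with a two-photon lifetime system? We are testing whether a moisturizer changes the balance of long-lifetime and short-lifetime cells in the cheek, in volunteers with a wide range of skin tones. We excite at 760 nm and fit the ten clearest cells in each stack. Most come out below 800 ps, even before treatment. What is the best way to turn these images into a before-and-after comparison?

Change how you select and expose the cells before comparing anything. Taking the ten clearest favors short lifetimes. In living forearm dermis, those cells are roughly 2.5 to 2.7 times brighter than long-lifetime cells, although unsensitized cultures would lead you to expect the opposite order. Your baseline may partly reflect that selection.

The ratio is not established for cheeks, darker skin or other instruments, so I would proceed as follows.

1. Collect every plausible cell in a pilot. Start around capillary loops at 80–120 µm, adjusting for facial anatomy. You want granular bodies about 10 µm wide. Examine holes in the collagen second-harmonic image, where faint, round cells are easily overlooked.

2. Fit each decay with two components and compute τm = (a1τ1 + a2τ2)/(a1 + a2), where a denotes amplitude and τ lifetime. Begin with classes below 800 ps and above 1,000 ps, then consult your histogram. Elastin sits near 1,600 ps, and dendritic cells and some macrophages can mimic mast cell lifetimes, so check morphology too.

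3. Compare the classes at matched depths across your skin tones. Use a fixed power that is safe for the pigmentation involved. Dividing counts by milliwatts will not reconcile different powers, because the signal is quadratic.

4. Set acquisition by the dim class, which is the step that matters most. Exposure equals pilot time × required photons / that class's binned pilot photons. For example, if six seconds supplied a third of what your fit needs, use eighteen. Larger bins also help, provided they stay inside the cell. Lower the detection threshold enough to include this class.

5. Revisit some fields with a longer exposure and a still lower threshold. If the long-lifetime percentage climbs, improve the settings and check again.

Then repeat your baseline and use the same protocol after treatment. Describe any change as a shift between lifetime groups, since it would not prove degranulation.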